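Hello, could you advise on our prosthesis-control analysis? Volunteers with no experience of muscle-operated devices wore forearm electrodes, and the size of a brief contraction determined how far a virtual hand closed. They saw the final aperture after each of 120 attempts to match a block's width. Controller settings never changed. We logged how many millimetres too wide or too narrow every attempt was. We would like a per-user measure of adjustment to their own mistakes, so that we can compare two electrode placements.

Converting muscle activity into aperture is an unfamiliar mapping, just like a new cursor gain. While users work it out, they make large, one-sided errors that depress a rate calculated over everything. One placement could then look worse merely because it was harder to guess at first. Here is my plan.

First, isolate each user's stable performance. Form every window that ends at attempt 120, from ten attempts long up to the full record. For each, obtain a bisquare-weighted mean error and calculate 2·t(0.975, n−1) times its standard error, with n the window length. Select the minimum, since this width tends to shrink until learning trials enter.

Second, fit e[t+1] − e[t] = b0 + b1·e[t] robustly within the selection. Tabulate −b1, its confidence limits and the attempts included.

Third, graph the selection to confirm that it lies level around zero, and be wary if it is very brief. Validation is chiefly by simulation, so repeat with a delayed start.

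Read the result as an index against reshuffled steady-state errors, because independent signal noise alone gives roughly one.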